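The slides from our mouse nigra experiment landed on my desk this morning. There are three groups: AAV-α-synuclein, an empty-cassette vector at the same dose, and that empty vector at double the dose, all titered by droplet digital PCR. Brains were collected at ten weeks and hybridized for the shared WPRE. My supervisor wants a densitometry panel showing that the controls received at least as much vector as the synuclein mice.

I doubt densitometry can show that. Without an open reading frame, the control RNA should look sparse and punctate, probably through nuclear retention or faster decay. Synuclein RNA fills cells and could outstain even the double dose, despite killing neurons. I'll record that prediction before looking.

The panel should show spread instead. I'll set a threshold on pilot and uninjected sections that retains single puncta, then trace the territory containing labeled cells through the series. Coverage is that territory's area inside the nigra divided by total nigral area. Positive pixels would bring back the filling bias. The double dose should reach farther, and absent or misplaced labeling will need investigating.

I'll add counterstained close-ups of both patterns. Density comparisons stay within one construct, with no shared exclusion cutoff or normalization of outcomes. Adding control vector to darken slides would risk gliosis.

This expectation has little evidence behind it, and coverage is an unvalidated safeguard. To claim equal delivery quantitatively, I'll need vector DNA from mice collected before degeneration.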